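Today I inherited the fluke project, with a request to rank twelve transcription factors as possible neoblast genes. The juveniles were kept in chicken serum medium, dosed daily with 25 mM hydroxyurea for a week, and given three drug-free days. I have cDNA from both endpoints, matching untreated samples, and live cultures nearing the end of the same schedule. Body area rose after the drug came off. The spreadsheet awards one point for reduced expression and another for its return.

The second point assumes that the dividing cells came back, and all I have for that is size. After this regimen, growth can resume with EdU-positive nuclei still scarce. The spreadsheet could therefore rank a general growth gene above a real neoblast gene.

I will remove that point and add nanos and argonaute to the plates. Each value gets divided by its untreated counterpart of the same age. The live cultures, controls included, will get EdU for their last 24 hours, because continuous labelling would also count descendants.

If labelling and the markers are still down, my top candidates will be those that fell with the markers and stayed there. Anything that bounces back alone moves down the ranking. I will check the leaders in serum-starved worms and by in situ co-localisation.

The evidence for failed recovery is narrow and does not show permanent loss, so I will follow my own counts. Rebound earns a point only if labelling returns, which may mean piloting a gentler dose or a longer washout.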